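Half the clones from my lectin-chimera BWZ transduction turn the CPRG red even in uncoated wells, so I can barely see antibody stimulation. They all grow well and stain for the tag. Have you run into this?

This is a familiar BWZ problem, usually from overexpressed chimeras signalling by themselves or recognising ligands in the culture, since even uncoated wells contain cell and serum glycans. Compare washed clones and parental cells in uncoated wells, varying density and serum.

1. If background follows tag brightness, which fits either cause, choose dimmer clones, or sort for low expression.
2. If background per cell rises with crowding, the lectin may recognise BWZ itself, though binding on the same cell needs no crowding. Try 25,000 to 50,000 cells per well, and confirm with a binding-site mutant. If your lectin has a known competing sugar, a quicker check is about 48 hours of culture in it versus a nonbinding sugar.
3. If it falls in low serum, suspect a serum ligand and change lots or assay in 1% FBS.

The quickest way forward is to screen your quiet half against coated antibody, isotype control and PMA/ionomycin, reading CPRG before it saturates. Freeze the best three early. If none responds well, transduce again with less virus.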